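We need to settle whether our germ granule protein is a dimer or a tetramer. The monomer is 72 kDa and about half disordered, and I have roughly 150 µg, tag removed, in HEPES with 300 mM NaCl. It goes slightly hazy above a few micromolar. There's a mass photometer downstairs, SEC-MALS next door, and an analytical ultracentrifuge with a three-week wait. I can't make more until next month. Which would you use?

I'd use mass photometry first. It needs under a microgram, ignores shape, and easily separates 144 from 288 kDa.

1. Spin the sample, then measure at 10, 25 and 50 nM in your own filtered buffer, with a fresh calibration. A dominant tetramer peak largely settles it.
2. If you see dimers or monomers, a weak tetramer may have dissociated on dilution. Crosslink at 1 to 2 µM with a short BS3 titration, quench with Tris, dilute and remeasure.
3. Book the ultracentrifuge now and reserve 100 µg. If doubt remains, run sedimentation velocity at about 0.3, 1 and 2 µM, detecting at 230 nm in phosphate with the same salt.

I'd skip SEC-MALS, because a strong signal would need a load concentrated enough to turn hazy and could cost most of your stock.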